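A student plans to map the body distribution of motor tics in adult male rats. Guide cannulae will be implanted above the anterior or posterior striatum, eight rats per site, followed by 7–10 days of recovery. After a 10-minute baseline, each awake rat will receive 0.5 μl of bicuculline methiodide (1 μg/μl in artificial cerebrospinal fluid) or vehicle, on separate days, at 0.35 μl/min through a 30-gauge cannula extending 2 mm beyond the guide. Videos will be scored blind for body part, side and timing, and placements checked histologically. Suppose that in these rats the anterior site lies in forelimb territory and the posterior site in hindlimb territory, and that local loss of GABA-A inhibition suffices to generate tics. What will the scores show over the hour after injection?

I start with what the drug should do. Bicuculline will remove GABA-A inhibition around the cannula tip, letting clusters of projection neurons fire in bursts that briefly release their thalamocortical targets. Given the stated somatotopy, the movement should appear in whichever body part that patch serves. Each striatum mainly influences motor cortex on its own side, so I expect the opposite side of the body to move.

Could the needle or fluid itself cause the movements? The injector enters fresh tissue, and handling can provoke grooming or a brief twitch. To mislead me, though, this would have to produce repetitive, stereotyped jerks of one limb for tens of minutes. Half a microlitre of artificial cerebrospinal fluid delivered over about 86 seconds is very unlikely to do that, and the vehicle session reproduces the insertion and volume in the same rat, so any such effect would be visible.

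I also wonder whether diffusion could blur the map. The injected volume corresponds to a sphere about 1 mm across, and the drug will spread further through the extracellular space. To erase the site difference, it would have to reach both territories at similar concentrations from the outset. With sites presumably a couple of millimetres apart, concentration should be much higher at the target. Spread could recruit a neighbouring body part later, but it should rarely determine the first tic.

So I expect brief, repetitive, focal jerks contralateral to the injection, mainly in the forelimb after anterior injections and the hindlimb after posterior ones. As rough estimates, they should begin within 2–10 minutes, recur every few seconds at their peak, and wane over 30–60 minutes, with some rats still ticcing when recording ends. A few may add head, jaw or second-limb movements. Baseline and vehicle periods should show essentially no tics.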